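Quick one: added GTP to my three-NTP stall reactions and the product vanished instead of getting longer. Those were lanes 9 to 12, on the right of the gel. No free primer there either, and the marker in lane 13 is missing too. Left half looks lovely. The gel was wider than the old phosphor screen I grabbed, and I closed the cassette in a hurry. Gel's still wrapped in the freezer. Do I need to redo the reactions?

No, just expose the gel again. The right side almost certainly missed the screen, since GTP can't explain losing the marker as well as the free primer.

- Use a freshly erased screen that covers the whole gel, or centre lanes 9 to 13 on the small one with a good lane for comparison.
- Keep the gel wrapped and wipe off condensation, as moisture damages screens. Expose it cold to limit band diffusion, with the cassette bagged.
- Use the same exposure time, adding about 5% per day elapsed for phosphorus-32.

A quick pass with a Geiger counter should confirm counts on the right. If those lanes are still blank when properly covered, run leftover samples on a new gel before repeating any reactions.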